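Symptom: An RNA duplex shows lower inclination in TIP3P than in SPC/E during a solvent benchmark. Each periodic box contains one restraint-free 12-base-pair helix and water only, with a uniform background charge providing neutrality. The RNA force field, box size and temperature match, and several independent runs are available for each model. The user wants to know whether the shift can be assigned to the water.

Diagnosis: These boxes contain no explicit ions. In ordinary salt simulations, changing water often changes the potassium parameters too, and stronger binding by the SPC/E version can explain much of the extra inclination. That situation requires exchanging ion sets and counting contacts. Here there are no ions to bind or exchange, so the straightforward comparison of waters is right.

Action: Discard equilibration and confirm that the duplex stays paired, since its backbone has no counterions to screen it. Average inclination over the central eight pairs, leaving out two at each end. Do not substitute end-to-end distance, which is sensitive to fraying. Obtain one mean per independent run, then calculate the difference between water models and its confidence interval from those means. Extend sampling if the difference is within the noise.

Reporting: Assign a reproducible shift to the water model, and examine groove hydration if a possible mechanism is wanted. State that the result applies to this RNA force field under artificial, ion-free conditions. It does not establish the size of the shift in salt or which water is more realistic.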